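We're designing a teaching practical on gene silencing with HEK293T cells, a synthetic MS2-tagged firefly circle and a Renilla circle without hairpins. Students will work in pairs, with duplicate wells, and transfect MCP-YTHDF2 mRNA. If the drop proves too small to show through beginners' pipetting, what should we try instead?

Your effector owes its place to its known biological role, and such roles predict poorly what happens under tethering. Anchored proteins probably borrow much of their effect from partners. Searching only among circle-decay factors could therefore convince you that circles are too resistant for a class exercise.

Switch to CNOT7 or DCP1A. Despite having no tail or cap to work on, each can cut a synthetic circle's luciferase by over 90%. YTHDF2 achieves about 40%, albeit on circles made from plasmids. Stick to these measured performers, because the decapping enzyme DCP2 doesn't repress plasmid reporters.

Rehearse with 75 ng of capped, tailed effector mRNA and 12.5 ng of each circle per well of a 96-well plate, looking for roughly tenfold repression at 48 hours. Give students Flag-MCP as the negative control, since inactive CNOT7 still represses.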